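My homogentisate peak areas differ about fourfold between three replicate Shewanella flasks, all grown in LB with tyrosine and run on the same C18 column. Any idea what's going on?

My best bet is that the homogentisate is oxidising by different amounts, either in the flasks or after sampling. LB turns alkaline as Shewanella grows, and homogentisate is quickly lost in air at that pH, so unequal waits on the bench or autosampler matter. Spin samples cold straight away, acidify the supernatant to pH 2 to 3, and spin again. About 1% formic acid is a reasonable start, but check the pH. Run them the same day at 4 °C or freeze at −80 °C.

Next likeliest is that the flasks really differ. Homogentisate rises and then falls as it becomes pigment, so cultures a few hours apart can give very different peaks. Use one starter at the same starting OD, identical flasks and closures, and a 10 to 20% fill to match aeration. Check that the tyrosine dissolved, too, since it only manages about 0.45 g/L in neutral water and a suspension dispenses unevenly.

The third possibility is the measurement, either an erratic injection or an LB component overlapping your peak. Use 290 nm to reduce tyrosine interference, run uninoculated medium, and lower the methanol if you see a shoulder.

To separate these in an afternoon, take three aliquots from one flask, process them independently, and inject one three times, then again at the end of the run. Scatter between back-to-back injections points to the instrument or integration, while disagreement between aliquots or a decline over the run points to handling. If everything agrees within about 10%, the difference is in the cultures. Your existing data may already hint at this: areas falling with injection order suggest decay in the vials, whereas the darkest flask having the smallest peak suggests it was further along.

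If the spread persists, sample four or five times around the onset of browning, recording pH, growth and supernatant A400, and compare whole curves. Adding 50 mM MOPS at pH 7 will also limit pH drift.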